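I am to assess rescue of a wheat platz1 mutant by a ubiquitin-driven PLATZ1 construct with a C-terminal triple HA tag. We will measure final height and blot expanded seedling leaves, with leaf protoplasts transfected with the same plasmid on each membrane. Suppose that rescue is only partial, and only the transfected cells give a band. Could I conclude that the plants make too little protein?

Most people would first question the antibody, but a band from the transfected cells would show that it works.

I am less comfortable with the word "make". I would be measuring what survives in one tissue, and a short-lived product can be rare despite vigorous synthesis. I remember that drugs promoting cellular recycling can reduce the marker used to track it, because recycling also consumes that marker. Blocking its destruction prevents the fall.

For me, the marker is PLATZ1-HA and the consumer is probably the leaf proteasome. The blot could badly understate production, and send us off building stronger constructs for nothing. The transfected cells wouldn't validate leaf sampling, since their heavy plasmid dose probably outruns degradation. Partial rescue might instead reflect interference by the tag.

I therefore couldn't draw that conclusion. This protein can be absent from leaf blots while accumulating where its own gene is most active. I'll sow extra transgene-positive siblings and harvest their stems, nodes included, just as elongation starts, leaving the others for height measurements. Untransformed mutant stems will be my negative control.

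To investigate the blank leaves, I'll confirm transcript and make protoplasts from the stable plants themselves. Half will receive 50 µM MG132 to inhibit proteasomes, and half DMSO. I'll extract at zero, two and four hours, looking for a 32 kDa band that depends on the drug.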